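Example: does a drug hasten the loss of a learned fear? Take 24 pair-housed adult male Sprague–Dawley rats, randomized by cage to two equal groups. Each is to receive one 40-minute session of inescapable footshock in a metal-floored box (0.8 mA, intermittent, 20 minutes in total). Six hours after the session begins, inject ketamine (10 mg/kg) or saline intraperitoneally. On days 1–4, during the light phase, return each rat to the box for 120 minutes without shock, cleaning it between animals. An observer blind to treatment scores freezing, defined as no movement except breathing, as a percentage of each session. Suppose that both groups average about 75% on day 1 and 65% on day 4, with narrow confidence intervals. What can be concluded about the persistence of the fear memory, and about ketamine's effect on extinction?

Your score responds to stillness, whatever its cause. Handling, injection or placement could make a rat pause, but that lasts minutes, whereas 65% of a session is 78 minutes. The injection is also long past, so this can explain little.

Sleep is the larger problem. A rat left for two hours during the light phase in an increasingly familiar box will usually explore, groom, settle and doze, and a sleeping rat also shows no movement except breathing. With no fear at all, it could plausibly be still for roughly half the session or more. Such a strong shock probably does produce real freezing at first, but as fear fades, rest can replace it and leave the total almost unchanged. Blinding and narrow intervals cannot separate the two.

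You therefore cannot conclude that the fear persisted, or that ketamine failed to affect extinction. You have only shown similar total immobility, and the day 4 figure probably includes much rest. If you have video, rescore the first five to ten minutes of each session, distinguishing tense, alert crouching from relaxed or curled postures. In a repeat, add unshocked saline and ketamine groups on the same schedule, and use a short retention test, ideally with EEG and EMG if you also score the long sessions.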